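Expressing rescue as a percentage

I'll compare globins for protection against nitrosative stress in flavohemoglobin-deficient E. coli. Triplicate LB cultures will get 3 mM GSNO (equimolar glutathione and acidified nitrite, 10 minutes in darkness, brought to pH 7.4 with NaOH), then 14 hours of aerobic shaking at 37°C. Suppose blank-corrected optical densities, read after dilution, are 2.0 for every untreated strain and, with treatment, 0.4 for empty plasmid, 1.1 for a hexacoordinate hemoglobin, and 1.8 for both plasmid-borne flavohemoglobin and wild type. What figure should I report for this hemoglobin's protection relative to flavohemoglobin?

Report 50% of the protection given by flavohemoglobin. Above the empty-plasmid baseline, the hemoglobin restores 1.1 − 0.4 = 0.7 optical density units and flavohemoglobin restores 1.8 − 0.4 = 1.4, so the ratio is 0.7/1.4. Untreated strains all reach 2.0, so normalizing to them changes nothing.

Leftover nitrite, glutathione or salt could matter if they inhibited growth independently of NO. However, every treated culture receives the same neutralized mixture, and the NO-detoxifying flavohemoglobin restores growth to 90% of untreated, matching wild type. Any unrelated toxicity is therefore small and shared. Describe the result as 50% relative rescue of growth at 14 hours in 3 mM GSNO.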